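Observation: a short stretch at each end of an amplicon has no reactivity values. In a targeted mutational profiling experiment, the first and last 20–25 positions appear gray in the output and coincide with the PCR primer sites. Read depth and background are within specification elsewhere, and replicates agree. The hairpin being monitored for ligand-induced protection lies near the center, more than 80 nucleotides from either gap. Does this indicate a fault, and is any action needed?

This is expected, and no corrective action is needed. Mutational profiling detects adducts as mutations introduced during reverse transcription. At the primer sites, the final sequence comes from the synthetic primers, so it carries no information about modification of the RNA. Those positions are masked and shown in gray. With good depth, low background and agreeing replicates, the central hairpin can be analyzed as planned.

For that analysis:

1. Keep the gray positions as missing data and exclude them from normalization. In RNAstructure, the usual value is -999, since zero would be treated as evidence of pairing.
2. Put the ligand and no-ligand profiles on the same scale, and check that protection at the hairpin exceeds the variation between replicates. Reactive positions elsewhere that stay unchanged make a useful internal control.
3. Retain the native sequence under the primers when folding, because those nucleotides can still pair.

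The gaps would matter only if you later needed reactivities there, for example to examine a predicted pairing partner. In that case, move the primers outward or add an overlapping amplicon.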